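Dear student,

A microbiologist would naturally assume that being killed by blood serum is a fixed property of a strain. Yet a probiotic E. coli that succumbs after growing in rich broth can thrive in serum after growing in a spare glucose medium. For reasons still unknown, its safety rating depends on its last culture.

Likewise, someone imaging mouse heart fibroblasts might plate them thinly just to see their outlines. Days later, a hormone that triggers calcium entry in dense cultures may trigger none that can be measured. That is also unexplained. In each case, a preparatory convenience has changed the thing being tested.

Now to your project.

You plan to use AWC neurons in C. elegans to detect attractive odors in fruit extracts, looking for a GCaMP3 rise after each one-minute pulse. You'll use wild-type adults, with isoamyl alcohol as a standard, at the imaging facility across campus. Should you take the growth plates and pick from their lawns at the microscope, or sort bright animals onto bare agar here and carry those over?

This looks like a choice about transport, but it also determines the state in which your animals meet the test. The lawn corresponds to the broth or the thin plating, and odor removal to the serum or hormone. As with the fibroblasts, the signal may vanish: adults fresh from food can average almost zero even with your standard. You might discard interesting extracts as inactive.

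Choose bare agar, and treat time without food as a likely prerequisite. We don't know the mechanism, other groups' findings are mixed, and your extracts are untested, so begin by checking. Give the standard to separate sets of ten worms after 0, 15, 30, 60 and 120 minutes off food, with buffer-only controls. Use the briefest dependable interval for every extract, counting both the walk and the time in the chip, and repeat the standard on starved animals each session.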